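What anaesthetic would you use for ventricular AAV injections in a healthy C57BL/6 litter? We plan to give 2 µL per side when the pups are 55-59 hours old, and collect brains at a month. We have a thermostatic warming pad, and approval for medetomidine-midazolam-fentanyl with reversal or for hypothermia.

**Best answer:** Chilling after injectable anaesthesia is the common concern, and your pad deals with that.

Drugs routine in adults can overwhelm immature animals, so age matters. This mixture kills pups treated before about 48 hours, 12-24 hours after an apparently good recovery, possibly through cardiorespiratory immaturity. Yours, however, will all be within the 48-72 hour window where it is tolerated.

Use it on your planned schedule. With your vet's confirmation, give medetomidine 0.5, midazolam 5 and fentanyl 0.05 mg/kg subcutaneously. Inject once anaesthesia is deep, after 5-10 minutes. Reverse within 30 minutes of induction with atipamezole 2.5, flumazenil 0.5 and naloxone 1.2 mg/kg, and provide other analgesia along with the usual warming and checks through the first day and night.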